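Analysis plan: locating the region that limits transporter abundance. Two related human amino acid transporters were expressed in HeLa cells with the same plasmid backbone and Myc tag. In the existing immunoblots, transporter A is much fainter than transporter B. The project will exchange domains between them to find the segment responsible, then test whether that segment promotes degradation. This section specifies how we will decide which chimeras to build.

Chimera design will wait until the gap has been tested in another backbone. A shared vector can restrict one coding sequence disproportionately, so we could otherwise spend months mapping a difference that disappears on recloning.

Both transporters, with tags and Kozak sequences retained, will be transferred to a vector with a different 5′ untranslated region. We will blot all four constructs in parallel and compare loading-normalized A/B ratios between vectors across experiments. Mapping will proceed if the gap persists. If the ratio approaches one, we will report vector-dependent expression and suspend the search for a destabilizing segment.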